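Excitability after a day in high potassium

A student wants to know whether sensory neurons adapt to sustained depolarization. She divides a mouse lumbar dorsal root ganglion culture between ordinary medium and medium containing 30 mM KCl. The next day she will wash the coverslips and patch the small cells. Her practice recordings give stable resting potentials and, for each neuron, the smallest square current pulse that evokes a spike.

Give every neuron ramps as well as steps. A sudden step can trigger one spike before sodium channels inactivate, so its threshold may look normal. A ramp allows inactivation, which is probably why it exposes lost excitability.

From −60 mV, apply 1 s ramps, raising the peak by 10 pA until firing is reliable or you reach 1 nA. Compare ramp threshold and the fraction responding, keeping failures as values censored at 1 nA. Then find step rheobase, the smallest effective 1 s pulse, and count spikes at one, two, three and four times that current.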